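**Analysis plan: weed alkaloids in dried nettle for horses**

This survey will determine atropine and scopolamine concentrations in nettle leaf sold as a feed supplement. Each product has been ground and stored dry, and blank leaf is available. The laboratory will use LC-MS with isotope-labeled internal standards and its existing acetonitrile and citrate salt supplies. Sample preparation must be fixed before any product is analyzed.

Tropane alkaloids carry a positive charge almost entirely at the pH of citrate QuEChERS. This probably explains why customary hydration depresses their response in spiked tea: it supplies an aqueous phase that retains them. That evidence is limited and may not transfer to nettle.

Our default will therefore omit water. Each 2.5 g portion will be shaken with internal standards and 20 mL of acetonitrile for 30 minutes before receiving 1.6 g of salt mixture. Centrifugation, cleanup and concentration will follow.

Beforehand, dry and hydrated preparations will be evaluated at identical acetonitrile volumes. We will record raw areas for blank nettle fortified before extraction (A), blank extract fortified afterward (B), and an equivalent solvent standard (C). A/B will give absolute recovery, and B/C below one will indicate ion suppression. Hydration will be adopted only if these measurements justify it. Corrected recoveries will play no part, because they can approach 100% despite substantial losses.

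Naturally contaminated material will also be extracted with acidified aqueous methanol to test whether the default misses alkaloids inside plant tissue.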